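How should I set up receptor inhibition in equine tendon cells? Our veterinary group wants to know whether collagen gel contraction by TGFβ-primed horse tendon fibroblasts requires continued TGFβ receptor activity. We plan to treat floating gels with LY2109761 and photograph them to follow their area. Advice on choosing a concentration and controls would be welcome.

Titrate against contraction itself, and include gels given inhibitor without TGFβ. In preactivated human dermal fibroblast clusters, this drug suppresses remodeling at 2 µM but induces it unaided at 20 µM through MEK–ERK, despite silent SMAD and good viability. For horse cells, that is a risk to check.

Try 20, 6.7, 2.2 and 0.74 µM, starting 90 minutes ahead of TGFβ, with equal DMSO throughout (0.2% maximum). Photograph at 72 hours. Take forward a nontoxic concentration that reduces contraction and doesn't stimulate it alone.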